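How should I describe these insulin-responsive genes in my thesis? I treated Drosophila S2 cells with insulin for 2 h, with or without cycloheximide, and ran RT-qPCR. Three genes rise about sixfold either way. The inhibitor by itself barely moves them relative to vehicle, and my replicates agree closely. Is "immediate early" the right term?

Matching endpoints can come from two histories. The gene may never have needed new protein, or it may have been held back and then caught up, plausibly because cycloheximide also stimulates stress signaling and prevents repressor synthesis. Good replicates and a quiet inhibitor control fit both. For now, write "cycloheximide-resistant at 2 h, class unresolved."

To settle it, harvest earlier. Find when insulin first raises each RNA (try 0.5, 1, 2 and 4 h), then collect vehicle (U), insulin (S), inhibitor (C) and combined (B) cultures then and afterward. Convert Ct values to linear quantities. Wherever insulin gives significant induction, work out 1 − (B − U)/(S − U), and note whether the additive correction, 1 − (B − C)/(S − U), alters your verdict.

"Immediate early" requires inhibition below 20% from the first rise onward. An early loss of 20–80% indicates probable second phase despite later recovery. Above 80%, with no effect of inhibitor alone, is clear second phase. These are working cutoffs from one mammalian system, so graph all four conditions to see whether your fly genes lag and recover.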